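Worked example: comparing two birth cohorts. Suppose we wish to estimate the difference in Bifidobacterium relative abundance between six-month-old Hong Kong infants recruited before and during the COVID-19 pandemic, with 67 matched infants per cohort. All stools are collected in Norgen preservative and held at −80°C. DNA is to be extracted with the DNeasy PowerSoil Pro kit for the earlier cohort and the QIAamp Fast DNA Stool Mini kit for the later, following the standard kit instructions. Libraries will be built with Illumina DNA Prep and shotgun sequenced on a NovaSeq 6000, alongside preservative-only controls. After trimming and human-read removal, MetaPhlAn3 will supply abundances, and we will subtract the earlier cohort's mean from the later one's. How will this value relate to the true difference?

Sequencing counts only the DNA that extraction releases. Bifidobacterium has a thick Gram-positive wall, which PowerSoil Pro breaks by bead beating. The standard QIAamp Fast protocol uses heat and chemical lysis without beads, favouring easily lysed Gram-negative bacteria.

Ordinary batch variation might be small, but this bias is systematic, potentially large, and coincides exactly with cohort. Matching, blanks and statistical adjustment cannot remove it.

The calculated value will therefore probably be more negative than the true difference, exaggerating a decline, inventing one, or masking an increase. Its error cannot be determined from these data. Extract both cohorts with the same bead-beating kit, randomised across batches, before comparing them.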